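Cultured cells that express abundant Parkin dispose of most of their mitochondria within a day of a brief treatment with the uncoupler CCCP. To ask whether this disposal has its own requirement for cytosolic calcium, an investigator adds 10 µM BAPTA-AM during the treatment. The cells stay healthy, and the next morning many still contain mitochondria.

Calling this a mitophagy-specific calcium requirement would be premature. At 10 µM, BAPTA-AM can stall general autophagy, which also leaves mitochondria behind. Test vehicle and 2.5, 5 and 10 µM, with and without CCCP, in paired wells with or without bafilomycin A1 (200 nM, about 2 h). Calculate flux as loading-normalized LC3-II with bafilomycin minus that without. Interpret clearance only at doses whose flux stays near vehicle. In Parkin-expressing RPE1 cells, 5 µM is a reasonable starting point, but the evidence is narrow, so verify it in your own cultures.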